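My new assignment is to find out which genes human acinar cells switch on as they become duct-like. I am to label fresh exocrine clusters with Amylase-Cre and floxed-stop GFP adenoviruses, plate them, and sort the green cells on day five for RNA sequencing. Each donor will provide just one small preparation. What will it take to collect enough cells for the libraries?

My sorting yield depends on the labelling, and the usual overnight exposure at 37°C marks fewer cells than one at 4°C followed by warm plating. I'll budget for a little under a third turning green with the cold exposure, before sorting losses. A reporter-only well must stay dark before I trust the label.

I'll add each virus at a multiplicity of infection of 100 and refrigerate the clusters at 4°C overnight. Cells left cold show almost no GFP, so I'll then wash, plate directly, and give them five days at 37°C before sorting.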